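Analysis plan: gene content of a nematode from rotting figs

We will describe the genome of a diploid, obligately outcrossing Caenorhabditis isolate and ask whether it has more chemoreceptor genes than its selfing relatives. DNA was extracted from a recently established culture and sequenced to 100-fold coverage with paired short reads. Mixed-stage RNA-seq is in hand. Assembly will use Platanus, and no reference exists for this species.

Gene counts from a single run will not be accepted. At around 1% heterozygosity or above, a minor setting change can fragment an assembly, inflate it by about half, and lose real sequence. Size filtering merely masks this. Failing settings are poorly charted, so we will locate them ourselves.

1. Haploid size and heterozygosity will be estimated from raw k-mers.
2. Assemblies with k-mer steps of 1, 2, 3, and 5 will be measured at 200 bp and 1 kb cutoffs, and sharp shrinkage flagged.
3. Selection will rest chiefly on SNPs per base after read mapping, duplicate removal, and variant calling. Separately assembled alleles attract their own reads, so overlong, SNP-poor drafts will be rejected in favour of a contiguous one matching the k-mer estimates.
4. Unsupported gene predictions will be tallied regardless of BUSCO duplication.
5. Chemoreceptor regions will be matched to the selected draft at 98% identity (about 80% for collapsed paralogs), counting reference bases once. Longer, shallower, less heterozygous regions will be flagged as expanded, and the reverse as collapsed.
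6. Functional enrichment between drafts, at a common 1 kb cutoff with false-discovery correction, will be reported as technical.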